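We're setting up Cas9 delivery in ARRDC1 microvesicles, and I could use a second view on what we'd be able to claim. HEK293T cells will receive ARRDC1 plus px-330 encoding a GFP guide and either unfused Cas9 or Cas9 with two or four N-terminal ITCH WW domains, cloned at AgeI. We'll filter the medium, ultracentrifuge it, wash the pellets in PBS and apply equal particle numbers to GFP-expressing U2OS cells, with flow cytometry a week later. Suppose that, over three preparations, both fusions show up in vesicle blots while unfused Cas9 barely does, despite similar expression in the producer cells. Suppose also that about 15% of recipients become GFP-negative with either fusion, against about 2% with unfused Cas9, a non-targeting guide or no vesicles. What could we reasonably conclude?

Similar producer expression with much more fusion protein in the vesicles indicates that the WW domains drive packaging. GFP loss then requires both the fusion and the targeting guide, as expected for editing. Unfused Cas9 sitting at the no-vesicle background also argues against plasmid or free protein carryover.

Might the WW domains impair Cas9 folding or cutting? That would matter if the result were negative, because delivery of an inactive enzyme would look like failed delivery. Here both fusions give roughly seven times the background, so both evidently work. Any partial impairment would make GFP loss understate delivery and could not create a guide-dependent signal.

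You could reasonably conclude that WW fusion loads Cas9 into ARRDC1 microvesicle preparations, which deliver functional Cas9 and guide to U2OS cells and knock out GFP in about 13% of them above background at this dose. Two WW domains are sufficient, with no evident gain from four.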